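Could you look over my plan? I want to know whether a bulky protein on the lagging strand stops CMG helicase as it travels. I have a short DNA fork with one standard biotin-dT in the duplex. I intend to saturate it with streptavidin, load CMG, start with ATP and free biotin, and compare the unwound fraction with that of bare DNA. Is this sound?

Pre-binding is customary, but on such forks it can halve unwinding by interfering at loading, which looks like a block to movement. Load CMG first with ATPγS, add a saturating amount of roadblock, and then add ATP with excess free biotin. Confirm that binding preceded unwinding by checking that the gel-shifted fraction matches a reaction without free biotin.

Free biotin also releases streptavidin from duplex biotin-dT without any helicase, while single strands keep it. Put a PEG4 spacer between biotin and base, and test retention on the duplex before interpreting your yields.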